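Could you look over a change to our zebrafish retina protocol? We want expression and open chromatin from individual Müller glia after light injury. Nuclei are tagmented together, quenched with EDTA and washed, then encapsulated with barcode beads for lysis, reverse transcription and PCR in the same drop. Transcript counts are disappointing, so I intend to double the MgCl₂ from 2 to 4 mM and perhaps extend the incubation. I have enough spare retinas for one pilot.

Go to 4 mM, but protect the chromatin library as you do. Some Tn5 and free adapters apparently outlast the quench and washes. Magnesium can then restart cutting on DNA exposed by lysis, and the adapters can prime stray products. You would gain transcripts while your ATAC fraction of reads in peaks (FRiP) fell.

Before making drops, add two things to the master mix, at these final droplet concentrations. Use 1 µM of a decoy DNA duplex that your primers cannot amplify, to occupy Tn5. Use 0.5 µM of an oligonucleotide complementary to the Tn5 adapter, with its 3′ end blocked against extension. Begin with 90 minutes at 42°C, since longer reverse transcription can also cost FRiP.

Divide your pilot nuclei among 2 mM, plain 4 mM, and 4 mM with decoy, blocker or both. At equal depth, look for FRiP close to the first condition and RNA UMIs per nucleus matching the second. Check that barcoding still works with the blocker. The evidence comes from mouse material and the mechanism is mostly inferred, so let this pilot decide.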